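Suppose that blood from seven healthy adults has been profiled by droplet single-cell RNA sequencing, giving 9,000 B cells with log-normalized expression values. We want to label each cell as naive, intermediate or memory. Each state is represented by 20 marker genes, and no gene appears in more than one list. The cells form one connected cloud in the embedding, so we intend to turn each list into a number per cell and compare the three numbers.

Write the expression of gene g in cell i as x(g,i) = m(g) + d(g,i). Here m is the gene's mean across cells, and d is a deviation that contains the state information and averages zero. Subtracting controls and averaging over a list gives:

score = average(marker m − control m) + average(marker d − control d).

The first term is identical in every cell. SCANPY and Seurat try to cancel it using controls from roughly 25 expression bins, but the top bin stretches so far that its upper genes greatly exceed their controls and its lower genes fall short. Markers often belong to that bin, so even disjoint lists acquire different constants. Between distant lineages, the second term usually dominates. Between B cell states it is small, and the largest constant can win everywhere.

We therefore need controls chosen to make the first term vanish. This is Adjusted Neighborhood Scoring, which should be the starting choice for this task.

1. Calculate m over all seven donors' B cells together, so that everyone shares the same controls, and sort genes by it.
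2. Fix c = 100. Exclude markers within the highest c/2 genes, where no match is available. Lengthen the list or shrink c if few remain.
3. For each signature, withdraw its genes from the sorted list and average m over every stretch of c adjacent genes.
4. Define C(g) as the stretch whose average is closest to m(g).
5. Compute S(i) = mean over markers g of [x(g,i) − mean expression of C(g) in cell i].
6. Give each cell the label with the greatest S.

The derivation supplies its own check. Since deviations average zero, each S should average approximately zero, and any remainder measures the offset. It also shows a limit. Because m depends on the cells included, scores change with composition and cannot demonstrate that a state exists in the sample.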